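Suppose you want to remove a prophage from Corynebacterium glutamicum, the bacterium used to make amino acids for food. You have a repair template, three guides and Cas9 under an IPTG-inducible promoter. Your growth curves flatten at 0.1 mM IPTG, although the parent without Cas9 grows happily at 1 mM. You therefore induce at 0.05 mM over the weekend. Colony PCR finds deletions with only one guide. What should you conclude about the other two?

You can conclude very little so far. Think about what your growth curve asked. It asked whether cells can keep dividing while making Cas9 continuously. Editing only requires them to survive long enough to cut and repair, and they can do their growing afterwards. By staying below the growth limit, you may have left your weaker guides short of Cas9.

So grow the cells without IPTG, wash them, and give them about five times the arresting concentration, here 0.5 mM, for one generation. Leave out any antibiotic whose marker the repair removes. Then plate without IPTG, and confirm deletions by sequencing a PCR product primed outside the homology arms.

How many colonies should you test? Take about three divided by the frequency you hope to detect, so 150 for 2%.

The support for pulsing is thin, and your organism may behave differently. Try a few doses beside uninduced and mildly induced cultures, and keep whichever gives the best deletion frequency with enough survivors. Some guides will still fail, but now you have better grounds for discarding them.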